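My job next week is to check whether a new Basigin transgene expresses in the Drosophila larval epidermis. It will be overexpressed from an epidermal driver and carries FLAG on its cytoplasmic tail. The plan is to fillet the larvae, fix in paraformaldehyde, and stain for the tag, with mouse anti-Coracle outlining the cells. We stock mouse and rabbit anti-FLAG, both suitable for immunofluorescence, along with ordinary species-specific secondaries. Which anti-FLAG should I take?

The counterstain settles the choice. An ordinary anti-mouse secondary would recognize both mouse primaries, and I could mistake Coracle at the borders for my construct. Rabbit anti-FLAG keeps the channels separate.

Does the order of steps need any thought? With the rat antibody against Basigin itself, fixing first can leave the epidermis blank while neurons and neuromuscular junctions still stain. For that antibody in these cells, I would apply the primary live. But I'm detecting FLAG, and fixing first appears adequate for overexpressed FLAG-tagged Basigin in the epidermis. What's more, this tag is on the cytoplasmic side. An antibody outside an intact cell couldn't reach it, so fixing and permeabilizing first is the right order.

That leaves me with a routine stain:

1. I'll dissect the expressing larvae alongside driver-only controls, which will show what anti-FLAG binds when there is no tag.
2. I'll fix both sets in 4% paraformaldehyde for 18 minutes at room temperature and rinse them in PBS.
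3. I'll permeabilize and block in our usual buffer. The reported preference for Tween-20 concerns the rat antibody, so it gives me no reason to change detergent.
4. I'll incubate with both primaries at our normal dilutions, keeping a few fillets without primary to check secondary background.
5. After washing, I'll add cross-adsorbed anti-rabbit and anti-mouse secondaries, wash again and mount.
6. I'll find the epidermal plane by its Coracle outlines and image both genotypes with identical settings.

FLAG signal in those cells above the driver-only level will count as expression. I'm going with the rabbit antibody and fixing first as usual.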